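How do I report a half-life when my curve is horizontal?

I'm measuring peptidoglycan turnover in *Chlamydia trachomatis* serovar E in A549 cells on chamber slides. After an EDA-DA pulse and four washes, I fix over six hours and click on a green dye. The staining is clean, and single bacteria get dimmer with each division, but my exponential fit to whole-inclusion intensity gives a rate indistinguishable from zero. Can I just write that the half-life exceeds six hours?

Most people would quote that lower bound, perhaps after adding unlabeled D-Ala-D-Ala to the chase. Neither move is safe. Probe can linger in free form or in precursors and go on entering peptidoglycan even against excess competitor. When incorporation I balances loss kL, total label L stays near I/k, and growth spreads it over more bacteria. A wall replaced in well under an hour can thus mimic one that lasts all day.

You can tell them apart by switching incorporation off and back on.

Start by adding 125 µM MP265 together with EDA-DA to make sure staining is prevented. This MreB inhibitor acts quickly and reversibly in *Chlamydia*. Ampicillin will not do, because labeling continues, and D-cycloserine raises labeling by depleting the native dipeptide.

Next, pulse and wash as before, and chase separate chambers in MP265, solvent alone, or excess D-Ala-D-Ala. Fix at 0, 5, 15, 30, 45 and 60 minutes, and once an hour thereafter.

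Reserve some MP265 chambers for a washout at one hour, fixing them after 30 and 60 minutes in plain medium. Any signal that comes back must come from label already in the culture, and it shows that the bacteria are still working. Stronger recovery with D-cycloserine backs this up. You still won't know whether the label was stored or recycled.

For the number itself, integrate each inclusion's fluorescence, subtract background, and fit the MP265 series to L(t) = A·exp(−kt) + C. Here A is the signal that decays and C is the floor. Quote ln(2)/k as the half-life with synthesis arrested, since the compound might influence degradation too.

Finally, counterstain the bacteria and test viability so that lysis or detachment isn't mistaken for turnover, and repeat with the more toxic A22 at 75 µM. If the curve stays horizontal for six hours under a proven block, your bound is justified.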